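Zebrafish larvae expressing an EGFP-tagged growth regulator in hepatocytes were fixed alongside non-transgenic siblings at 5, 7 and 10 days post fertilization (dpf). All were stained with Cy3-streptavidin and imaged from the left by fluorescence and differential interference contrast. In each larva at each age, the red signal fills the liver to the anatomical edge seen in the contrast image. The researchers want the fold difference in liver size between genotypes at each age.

The red signal reaches the anatomical edge in both genotypes, even in the oldest larvae, and that determines which label to trace.

Streptavidin binds endogenous biotin. If a lobe has projected area A, and a fraction p of that area stains detectably, the traced area is M = p × A. Apart from tracing error, it follows that

M(transgenic) / M(sibling) = [p(transgenic) / p(sibling)] × [A(transgenic) / A(sibling)].

The measured ratio equals the true ratio when the first bracket equals one. This fails when a transgene abolishes staining in its carriers, as hepatocyte UHRF1 overexpression does between 5 and 7 dpf. One then traces carriers by EGFP and siblings by Cy3, after establishing agreement at an age when carriers show both.

Here, an image that does not depend on biotin shows that p is one in every group at every age. Thus M = A, and the ordinary analysis with Cy3 throughout is correct.

1. Code the files to conceal genotype, and apply the microscope's spatial calibration.
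2. Outline each left lobe in the Cy3 channel, keeping gut and yolk outside the boundary.
3. Take y = ln(M) for each larva, which turns ratios into differences.
4. At each age, calculate D = mean y of transgenics − mean y of siblings.
5. For independent larvae, calculate SE = √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation of y and n is its number of larvae. If several clutches contributed, include clutch as a blocking factor instead.
6. Give the fold difference as exp(D), with confidence limits exp(D ± t × SE), taking t from Welch's degrees of freedom.

Describe the result as a ratio of geometric mean projected left-lobe areas. State that Cy3-streptavidin defined the outlines in both genotypes and covered the whole liver at all three ages.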